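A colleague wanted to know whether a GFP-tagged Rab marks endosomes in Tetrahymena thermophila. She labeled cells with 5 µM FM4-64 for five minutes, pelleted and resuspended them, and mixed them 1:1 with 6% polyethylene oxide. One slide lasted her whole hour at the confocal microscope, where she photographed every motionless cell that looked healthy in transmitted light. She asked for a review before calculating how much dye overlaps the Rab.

Her cells need screening in the dye channel first. Immobilized Tetrahymena can develop apparent multivesicular phagosomes that accumulate FM4-64, increasingly with time under the coverslip and especially in polyethylene oxide. A healthy outline does not rule them out. If they lacked the Rab and held half the measured dye, they would halve her score, while bodies carrying the Rab could raise it. These biases are predicted, since the artifact has only been described qualitatively.

She should watch a pilot slide for phagosome-sized, dye-positive bodies containing smaller vesicles, distinguishing them from ordinary food vacuoles and posterior endosome clumps. She should then fix an exclusion rule and replace slides before affected cells become common. With GFP hidden, she should focus through each cell and capture only those with few or none of these bodies, logging rejections and slide age.

After recording both channels simultaneously in single planes and thresholding each separately, she can divide dye intensity within both masks by dye intensity within the dye mask. Plotting that score against slide age will expose remaining drift.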